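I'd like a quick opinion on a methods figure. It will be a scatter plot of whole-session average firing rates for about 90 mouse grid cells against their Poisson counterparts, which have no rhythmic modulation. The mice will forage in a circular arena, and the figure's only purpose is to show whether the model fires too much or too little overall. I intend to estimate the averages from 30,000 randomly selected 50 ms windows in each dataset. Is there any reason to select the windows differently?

No, random windows suit this figure. Selection would need attention if you were comparing the shape of population activity through persistent homology. There, in open-field rat recordings, random time points yield a much poorer torus than the most active ones, and non-oscillating Poisson cells show the reverse, so you would examine both choices.

You are estimating average rates. When every window has the same chance of inclusion, the sample mean is unbiased for both real and model cells, regardless of rhythms. Favouring busy windows would push your estimates upward.

Divide the full session into non-overlapping windows and sample 30,000 without replacement, retaining any that contain no spikes. They add up to 1,500 seconds, so divide each cell's sampled spike count by 1,500 to get its rate in hertz. Repeat with a few seeds to see how much the estimates wobble, and take more windows if that wobble approaches a mismatch you would care about.

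Then plot simulated against recorded rates with an identity line, and keep your random selection as planned.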